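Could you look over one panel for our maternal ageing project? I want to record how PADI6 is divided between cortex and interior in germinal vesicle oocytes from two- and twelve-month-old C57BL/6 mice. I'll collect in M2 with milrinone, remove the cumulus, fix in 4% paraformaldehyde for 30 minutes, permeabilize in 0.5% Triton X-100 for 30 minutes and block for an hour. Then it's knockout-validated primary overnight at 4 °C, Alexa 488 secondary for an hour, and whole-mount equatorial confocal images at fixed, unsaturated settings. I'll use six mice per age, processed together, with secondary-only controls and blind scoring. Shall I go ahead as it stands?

The measurement depends on brightness at each depth reflecting the PADI6 there, so I looked for steps that could separate the two. Milrinone sustains cAMP and PKA activity, but that approximates the arrest these oocytes were already under, and both ages receive it. Triton can extract soluble protein, although after thirty minutes in paraformaldehyde a largely lattice-bound protein should stay put. Older oocytes may have more green autofluorescence, which your secondary-only controls will reveal.

The primary antibody is harder to dismiss, because binding also removes it from solution as it travels inward. PADI6 is among the most abundant oocyte proteins, packed onto cytoplasmic lattices in a cell roughly 75 μm across. Incoming antibody can be captured in the outer few micrometres faster than diffusion replaces it, even overnight, and the secondary faces the same obstacle with only an hour. An evenly distributed protein could therefore appear as a bright cortex around a dim interior.

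That would land directly on your readout. If older oocytes contain less PADI6 or looser lattices, antibody could reach deeper, and you would record an apparent shift away from the cortex. Knockout validation establishes specificity but cannot test this, since a knockout has no antigen to trap antibody. Joint processing and blind scoring would faithfully preserve the artefact, and a co-stain for a scarcer protein could penetrate perfectly and falsely reassure you.

I would hold the full comparison for one small pilot. Fix spare oocytes of both ages as planned, stain half as whole mounts, and section the others before staining with the same antibodies, so that cortex and centre are equally exposed on an equatorial cut face. If the radial profiles agree, proceed as written. If the rim flattens in sections, use sections for the panel. I think a misleading rim is more likely than not, though I am much less sure that it would differ with age, and twelve-month-old mice are slow to replace.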